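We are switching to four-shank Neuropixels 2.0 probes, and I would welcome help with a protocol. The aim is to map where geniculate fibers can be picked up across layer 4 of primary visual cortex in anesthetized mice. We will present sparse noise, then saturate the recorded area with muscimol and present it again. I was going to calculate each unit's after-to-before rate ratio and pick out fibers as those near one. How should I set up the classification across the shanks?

Don't require a ratio near one. With that much muscimol in this preparation, thalamocortical axons average about 0.2, and changing the probe won't protect them. The effect isn't consistent between labs, so establish your own ratios, ideally with a vehicle control.

Start with shape. Keep small or multipeaked clusters that pass quality control, average up to 50,000 spikes each, correct channel sampling offsets and clip the display at 5 µV. Seek a second peak lasting more than 1 ms. The spatial criterion of over 10 channels on a 1.0 probe corresponds to roughly 100 µm, so use distance on your shanks.

After baseline, inject 100 nL of 2.5 mM muscimol beside the probe, wait about 5 minutes and repeat if neurons remain active. Judge each shank separately. A shape-selected unit still firing among nearly silent somata is a putative axon, however steep its decline.

With cortex still inactive, deliver 100 nL of 100 µM tetrodotoxin to the dorsal lateral geniculate. Build your map from candidates whose leftover spiking is almost abolished.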